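Read "stored in ethanol" on a milk sample, and you might hastily abandon a useful method. To sequence rare bacteria, we break the host cells and digest the liberated DNA. Surely ethanol would expose the bacterial DNA too? Yet enough can come through to be detected, and we don't know why.

Now take antibodies against an acetylated, sugar-bearing lipid, and put them on a protein blot of leukaemia cells. You'd predict nothing, but you can get many bands. Proteins probably bear similar sugars, and acetylated sugars attached to proteins endure the gel and the transfer.

These cases share a pattern, whatever their chemistry: what we detect can be tougher than we suppose. Let's take that to the microscope.

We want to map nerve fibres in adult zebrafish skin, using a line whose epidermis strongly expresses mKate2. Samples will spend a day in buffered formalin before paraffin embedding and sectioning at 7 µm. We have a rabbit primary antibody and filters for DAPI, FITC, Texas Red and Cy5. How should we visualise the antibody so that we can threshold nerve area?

Which channels are actually free? If you said all of them, you've trusted the processing to erase something. The reporter may persist as that DNA and those sugars do. Pick Alexa Fluor 594, and a sheet of glowing epidermis could be added to a few thin fibres, making the skin seem richly innervated.

We know from mouse airway that mKate2 can keep fluorescing through formalin, wax and dewaxing, and that Texas Red filters collect it. In fish we can only suspect it. So before buying a secondary, mount dewaxed transgenic and nontransgenic sections with just DAPI, and photograph both identically in every channel. Extra epidermal signal would mean surviving reporter. Then try Alexa Fluor 647, exciting near 640 nm, provided that the reporter-only section leaves that channel nearly empty at your threshold.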